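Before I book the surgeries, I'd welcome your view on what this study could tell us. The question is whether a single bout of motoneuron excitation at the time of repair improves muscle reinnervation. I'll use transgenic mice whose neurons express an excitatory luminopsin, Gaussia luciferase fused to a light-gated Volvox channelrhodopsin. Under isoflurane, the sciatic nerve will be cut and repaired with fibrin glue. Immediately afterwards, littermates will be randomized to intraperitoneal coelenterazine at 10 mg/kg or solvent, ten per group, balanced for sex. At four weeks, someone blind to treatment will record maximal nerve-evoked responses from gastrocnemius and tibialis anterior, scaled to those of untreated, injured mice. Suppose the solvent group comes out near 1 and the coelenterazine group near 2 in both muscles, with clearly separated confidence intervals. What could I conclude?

Let's begin with what the electrodes see. A maximal nerve-evoked response sums the activity of muscle fibres connected to functioning motor axons. After complete transection, that requires regeneration and working junctions. Coelenterazine and its light last for hours, so lingering excitation cannot explain a signal four weeks later. If treatment did nothing, both groups would sit near 1.

Could we get a doubling without any channel current? Coelenterazine is an antioxidant, and the reaction produces coelenteramide and light. But one brief systemic exposure, or very faint blue light, would have to double reinnervation weeks later. That is a lot to ask of either, whereas brief neuronal activity at repair is an established stimulus for regeneration, and opening this channel supplies depolarization directly. The foreign protein is present in both groups, and the solvent group's value near 1 argues against a vehicle effect. We haven't formally excluded a chemical action, but it is a distant second.

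Could the amplitude overstate how many motoneurons returned? Yes, because larger motor units, larger fibres and more synchronous conduction all increase it. These are mostly aspects of better reinnervation, so they limit our interpretation of the number two without undoing the benefit. Pickup from neighbouring muscles would also reflect sciatic reinnervation, and would be unlikely to create the group difference.

We could therefore conclude that one coelenterazine dose at repair roughly doubles the evoked response in both muscles at four weeks, showing improved reinnervation, most likely through luminopsin-driven excitation. The study is worth booking. Since expression is neuronal, we shouldn't claim that motoneurons alone mediate the effect, nor that twice as many axons regenerated or that final recovery or walking improves. Coelenterazine-treated nontransgenic littermates would tighten the mechanistic claim, and we would expect them to come out near 1.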